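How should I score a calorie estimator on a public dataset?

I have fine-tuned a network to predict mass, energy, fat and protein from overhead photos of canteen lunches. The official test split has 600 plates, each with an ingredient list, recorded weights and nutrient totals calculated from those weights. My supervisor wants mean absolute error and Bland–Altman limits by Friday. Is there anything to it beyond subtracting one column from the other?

Best answer: Yes, audit the reference column first, even though it is official. A mistyped weight inflates every nutrient that ingredient supplies. Suppose one of your plates is listed 6 kg too heavy. That adds about 10 g to mean absolute error (MAE) and stretches a 50 g residual standard deviation to 250 g, making your limits five times wider.

With the predictions unopened, tabulate quartiles, standard deviations and extremes for each target and split, looking for impossible lunches. Compare each ingredient with its usual portion and check the sums, since a sensible total can conceal a bad component.

View the flagged photos. Repair weights only on independent evidence, such as an obvious decimal slip, and recalculate mass and all nutrients. Keep real large meals, leave irreparable records out of the corrected set, and log everything. A big residual alone never warrants deletion.

Then score identical predictions against both label sets. With d = prediction − reference, MAE is mean(|d|) and the limits are mean(d) ± 1.96 × SD(d). Publish both, with counts of repairs and exclusions. The original scores allow comparison with other papers, and the corrected ones better describe your network.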